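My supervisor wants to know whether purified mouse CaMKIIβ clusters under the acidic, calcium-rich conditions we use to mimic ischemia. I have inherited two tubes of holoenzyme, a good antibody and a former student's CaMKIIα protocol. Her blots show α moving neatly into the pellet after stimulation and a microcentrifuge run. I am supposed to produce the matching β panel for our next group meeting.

I cannot simply swap the protein. At 16,000 × g, most β clusters would stay in the liquid and I could wrongly report that none formed. They are probably smaller or looser, though pelleting alone cannot prove that.

I will book the ultracentrifuge for two runs, both at 100,000 × g and 4 °C. The first lasts 45 min and clears the stock of old aggregates. Then I will give 0.5 µM kinase 5 min at room temperature in low-salt pH 6.4 buffer with 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2. The second run lasts 30 min and collects the clusters.

Some free kinase may sink too, so I need equal-volume controls at pH 7.4 with EGTA and no calcium, calmodulin or ADP. My panel will show pellet/(pellet + supernatant) for both conditions, plus their ratio. I will run both isoforms at both forces, expecting β to respond more weakly even at high speed. If controls mostly pellet, I will recheck the stock and shorten the spin.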